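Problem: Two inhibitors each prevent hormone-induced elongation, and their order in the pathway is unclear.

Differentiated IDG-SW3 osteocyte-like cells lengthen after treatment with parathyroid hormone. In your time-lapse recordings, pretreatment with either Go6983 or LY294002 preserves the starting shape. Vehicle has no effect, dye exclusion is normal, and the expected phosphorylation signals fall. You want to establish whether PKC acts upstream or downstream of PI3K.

Possible cause: Neither kinase has yet been shown to participate. Both inhibitors reportedly act on L-type calcium channels as well. A block arising there would be reproducible and would pass your viability and phosphorylation checks.

Action: Postpone ordering the kinases and run these tests together.

1. Retest each kinase using another chemical class. This is the priority. Options include wortmannin, up to 1 µM, and PKC pseudosubstrates, although a peptide aimed at one isoform cannot exclude the whole family.
2. Verify inhibition through the final frame. Wortmannin is unstable in medium, so redose and blot for phospho-Akt.
3. Run separate concentration series of nifedipine and diltiazem in stimulated and unstimulated cells.
4. Replace the hormone with PMA, forskolin or 8-bromo-cAMP to test sufficiency. PMA leaves atypical PKCs untested.

Interpretation: Keep a kinase in the model only when independent approaches concur. Elongation despite confirmed inhibition makes the earlier block probably off-target. If both channel blockers work, remember that they lose selectivity at high concentrations. Confirm by silencing the channel and checking whether Go6983 and LY294002 diminish calcium influx.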